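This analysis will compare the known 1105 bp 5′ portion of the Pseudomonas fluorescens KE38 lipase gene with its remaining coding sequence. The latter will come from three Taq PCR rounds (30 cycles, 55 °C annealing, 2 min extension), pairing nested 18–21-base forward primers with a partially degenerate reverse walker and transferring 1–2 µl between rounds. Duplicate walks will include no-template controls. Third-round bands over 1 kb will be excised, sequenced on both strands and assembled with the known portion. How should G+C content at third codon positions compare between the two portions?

Both portions belong to one gene in a GC-rich genome, so they should share much the same codon bias. The question is whether your recovery method could distort that.

Your degenerate walker will bind at many sites, and 55 °C is permissive, so some bands may be unrelated DNA that no-template controls won't reveal. However, nested primers enrich the true product, and an unrelated band won't assemble with the known sequence or continue its lipase reading frame. Provided your innermost primer leaves a readable overlap, mispriming costs you a band without giving you a false answer.

The handling could also alter bases. Taq favours A·T to G·C errors, heating deaminates cytosine, and UV during excision damages pyrimidines. Shifting third-position G+C by five points over a few hundred codons would take roughly ten or more changes in one direction at those positions alone. Even after 90 cycles, you would expect at most a few errors per molecule, mostly averaged out by sequencing the band directly. The small transfers carry over primers that add side bands, while buffer, agarose, stain and cleanup reagents affect yield and read quality. The walker does impose its own sequence, but only at the end you trim.

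Expect third-position G+C to be high and similar in both portions, roughly 75–85%, with a difference of several points plausible from amino acid composition and the limited codon count. Count only as far as the stop codon, and keep the frame across the junction, since 1105 bp is 368 codons plus one base.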